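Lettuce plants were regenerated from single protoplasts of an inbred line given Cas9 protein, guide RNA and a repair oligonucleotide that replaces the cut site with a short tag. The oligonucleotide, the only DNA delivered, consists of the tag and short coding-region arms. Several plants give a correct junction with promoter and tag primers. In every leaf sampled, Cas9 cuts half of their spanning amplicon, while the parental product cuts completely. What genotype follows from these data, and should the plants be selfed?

Most people would first count alleles, and here that works. Two alleles amplify about equally, so with k intact sites, the cleaved fraction is k/2. Half cutting gives k = 1, and the junction links tag to promoter, suggesting one replaced allele.

That last inference fails when a donor carrying the promoter recombines, builds the junction itself and integrates elsewhere. Fully resistant plants, which probably experienced stronger cutting, are then better bets. This oligonucleotide contains no promoter, so it cannot build the junction. Self these probable heterozygotes and confirm inheritance as usual, expecting one quarter replacement homozygotes.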